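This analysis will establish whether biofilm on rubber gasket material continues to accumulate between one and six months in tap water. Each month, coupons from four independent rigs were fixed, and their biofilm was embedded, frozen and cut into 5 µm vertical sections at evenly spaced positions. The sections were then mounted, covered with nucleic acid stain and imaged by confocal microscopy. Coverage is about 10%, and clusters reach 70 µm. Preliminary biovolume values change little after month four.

These data arise when dye binds nucleic acids and software counts the voxels brighter than a threshold. When clusters are stained whole, their interiors can remain dark, making continued growth resemble a plateau. Here, the stain was applied after sectioning, so cluster centres were as exposed to dye and light as their edges. We will therefore use standard voxel counting.

We will apply one thresholding rule to all images and exclude folded or torn sections without knowing their sampling month. Intact sections containing no biofilm will count as zeros. Biovolume per area will equal foreground voxels × voxel volume ÷ coupon area represented, where that area is the imaged length of the biofilm base multiplied by section thickness.

Sections will be averaged to give one value per rig per month. We will plot each rig separately and estimate the mean change from month four to month six, with a 95% confidence interval. A narrow interval around zero will be reported as a plateau in biovolume, and an interval wholly above zero as continued accumulation.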